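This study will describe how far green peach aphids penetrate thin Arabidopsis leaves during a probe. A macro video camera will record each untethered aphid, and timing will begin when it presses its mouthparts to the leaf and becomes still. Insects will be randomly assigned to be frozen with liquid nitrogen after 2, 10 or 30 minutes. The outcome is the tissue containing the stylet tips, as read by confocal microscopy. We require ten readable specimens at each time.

A hasty analysis would score leaves without stylets as unpenetrated, when the freezing itself may have removed the evidence. Nitrogen poured onto an aphid tends to dislodge it and extract its stylets, and no later calculation can recover their position.

We will therefore film each aphid hanging below its leaf and pour onto the opposite, upper face, so that the blade takes the impact. Leaves will be covered at once with powdered dry ice, held in 95% ethanol for at least two days at −78.5 °C and one at −20 °C, and warmed slowly. All will be searched, because stylets usually stay behind when a frozen body snaps off.

Absent stylets will count as missing data, and unidentifiable tip positions as uncertain. Tissue proportions will use only specimens with visible tips and uninterrupted probing on video. Losses will be reported by group.

Because retention should still be only one third to one half, each group receives at least 20 to 30 freezes, plus a dissection allowance. A pilot will check this, since support for the technique is practical experience on melon.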